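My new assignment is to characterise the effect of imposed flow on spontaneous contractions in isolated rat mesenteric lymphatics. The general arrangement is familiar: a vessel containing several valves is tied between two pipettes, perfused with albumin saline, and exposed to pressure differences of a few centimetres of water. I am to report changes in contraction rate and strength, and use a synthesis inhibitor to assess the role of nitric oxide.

My first decision is where to cut. With three or four valves, even an undamaged vessel will rarely show inhibition at up to 4 cmH₂O, probably owing to weak shear. With two, it usually will, so I'll go short wherever possible. Where length is essential, I'll include 1 mM luminal L-arginine and describe the response as enhanced. That precursor often overrides 100 µM L-NAME, so my inhibitor experiments belong in other, arginine-free vessels, with two-valve ones for testing native dependence. Since this guidance is thinly tested, I'll check both lengths on my setup.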